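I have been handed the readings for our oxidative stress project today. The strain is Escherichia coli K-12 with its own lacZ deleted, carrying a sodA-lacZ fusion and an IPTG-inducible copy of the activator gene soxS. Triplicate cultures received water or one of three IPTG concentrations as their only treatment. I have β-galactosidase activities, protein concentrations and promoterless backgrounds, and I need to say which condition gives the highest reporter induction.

Could the treatment itself be lowering my readout? That happens when cultures receive oxidants, which can inactivate LacZ and hide a different share of each response. I would then compare mRNA and test each agent on preformed enzyme and an unregulated fusion.

These cultures received only IPTG, however. It switches on soxS without an oxidant and does not damage β-galactosidase, so the ordinary calculation applies. I will normalize activity to protein, subtract the promoterless background, divide each treated value by its water control, and rank the mean folds, showing their scatter.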